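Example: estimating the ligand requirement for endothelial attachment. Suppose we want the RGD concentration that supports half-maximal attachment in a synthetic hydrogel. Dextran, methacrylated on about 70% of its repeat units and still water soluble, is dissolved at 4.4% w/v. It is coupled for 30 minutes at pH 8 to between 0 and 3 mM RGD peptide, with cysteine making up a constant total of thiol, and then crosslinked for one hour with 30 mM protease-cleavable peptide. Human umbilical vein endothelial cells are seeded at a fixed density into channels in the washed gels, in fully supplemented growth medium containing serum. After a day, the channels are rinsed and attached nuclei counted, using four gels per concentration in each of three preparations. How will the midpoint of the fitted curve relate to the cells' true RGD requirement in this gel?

I'll follow the RGD from tube to cell. The dextran supplies roughly 150 mM methacrylate against at most 3 mM peptide, so thiol addition at pH 8 should capture most of it, with ample groups left for crosslinking. Some could oxidise to disulfide and wash out, but a twofold error would require losing half, which is unlikely with fresh peptide. Swelling could dilute the bound ligand, although this heavily substituted, crosslinked dextran should swell little, and the cysteine keeps the networks comparable.

Next I wonder whether the methacrylates could adsorb serum vitronectin or fibronectin, giving cells another foothold. To shift the midpoint much, that would have to support substantial attachment by itself. Yet the polymer remains water soluble and the gel is about 90% water, offering little continuous hydrophobic surface. I expect few cells to survive rinsing at zero RGD, and that condition already tests the possibility directly.

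I therefore expect the midpoint to be a fair estimate of the cells' RGD requirement in this gel, perhaps slightly high through incomplete coupling. I would report it as the bulk RGD concentration supporting half-maximal attachment at one day in serum-containing medium, provided the curve plateaus by 3 mM.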